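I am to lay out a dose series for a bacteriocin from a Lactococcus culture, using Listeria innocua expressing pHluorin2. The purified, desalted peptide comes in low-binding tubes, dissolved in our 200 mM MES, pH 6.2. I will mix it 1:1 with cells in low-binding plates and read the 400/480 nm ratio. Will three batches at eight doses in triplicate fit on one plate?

Peptide sticking to plastic is the familiar concern, but the tubes and plates already address that. What gives me pause is a culture product entering a sensitive assay, since leftovers from its source can suppress detection. Acidic, lactate-rich supernatant can dim this reporter and flatten both peaks despite the MES, misleading in either direction. Such samples need neutralizing and a 440 nm reading to confirm the trough.

That requires the acidic broth to reach the wells, however. Mine has been purified away, and the peptide arrives in assay buffer, so I need no wells for comparing treatments.

The series takes 72 wells. Six buffer controls and six permeabilized with 10 µg/mL nisin make 84. I will use one plate and read the ordinary ratio at 30 minutes.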